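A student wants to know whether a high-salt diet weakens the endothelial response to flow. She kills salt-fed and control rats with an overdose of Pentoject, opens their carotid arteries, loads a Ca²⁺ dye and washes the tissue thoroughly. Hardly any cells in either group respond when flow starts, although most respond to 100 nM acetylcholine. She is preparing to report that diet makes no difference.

**Does her conclusion follow?**

No. Some pentobarbital formulations, including Pentoject, can almost abolish flow-evoked Ca²⁺ signals despite washing. Silencing both groups would conceal any dietary effect.

**Why is the acetylcholine result insufficient reassurance?**

Flow appears to make the endothelium release its own acetylcholine. Supplying acetylcholine would skip that step, so suppressed tissue still looks healthy.

**What should she change?**

She should repeat the experiment using CO₂ euthanasia, expecting nearly all control cells to respond to flow. If she needs a barbiturate, she must first compare that exact product with CO₂ in a few rats, using flow alone as the stimulus.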